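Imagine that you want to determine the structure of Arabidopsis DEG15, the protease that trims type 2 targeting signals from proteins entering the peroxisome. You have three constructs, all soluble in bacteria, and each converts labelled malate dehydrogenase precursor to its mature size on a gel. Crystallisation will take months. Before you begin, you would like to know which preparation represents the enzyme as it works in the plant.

So far, you have no grounds for choosing any of them. The junction in that precursor is so easy to cut that even an unrelated protease gets it right. And DEG15, judging from the watermelon enzyme, has two activities. Its calcium-favoured dimer removes targeting signals, while its monomer is a general protease. Either gives your band, and an inactive mutant would lose both.

What matters most, then, is your choice of substrate. Translate radiolabelled thiolase and glyoxysomal citrate synthase precursors, and let those two decide. Keep malate dehydrogenase merely as a sign of proteolysis. Spin out aggregates at 50,000 × g for 20 minutes.

Purify your enzyme that day and inspect it on a gel, because it can degrade overnight in the refrigerator. Combine 10 µL of enzyme with 10 µL of substrate. Give one set 2 mM calcium plus calmodulin and another 2.5 mM EDTA/EGTA, and hold them at 30°C for three hours and overnight. Run buffer alone, inactive enzyme and mature size markers alongside. Separately, give the enzyme 0.13% β-casein at 30°C and sample at 0, 4 and 24 hours. If the casein is digested, you have general protease activity.

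Accept a preparation only when thiolase and citrate synthase both yield clean mature-sized bands that your negative controls lack. Inhibition by chelators makes you more confident.

Be ready for all three to fail, cofactors notwithstanding, perhaps because they fold incompletely. In that event, hold your standard and express the constructs, with their peroxisomal targeting signal, in a deg15 knockout. Blot for both forms of thiolase and malate dehydrogenase, whose processing inside plants does require DEG15, and verify that any inactive construct accumulates as protein.

Finally, this advice rests on one bacterial system with no successful recombinant control. Validate your substrates, conditions and thresholds with plant-derived dimer if you can.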